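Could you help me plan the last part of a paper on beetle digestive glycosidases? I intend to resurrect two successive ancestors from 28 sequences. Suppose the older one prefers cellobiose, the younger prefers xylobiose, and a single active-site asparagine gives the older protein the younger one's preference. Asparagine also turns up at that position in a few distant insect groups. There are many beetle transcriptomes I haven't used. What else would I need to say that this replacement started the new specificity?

First add every available homolog, including those transcriptomes, and rerun your pipeline unchanged. Read the posterior probability of asparagine at both ancestors and count its independent origins. Your mutant would show that asparagine can switch specificity, but no assay shows when it arrived.

In flowering-plant salicylic acid methyltransferases, a substitution reproduces an ancestral shift yet falls off its branch with denser sampling, although the shift remains. Later convergent gains were probably merged into one. How often this happens in other families is unknown, but your scattered asparagines make it worth hours to days of computing.

Next, repeat with your original 28 sequences and a few random subsets to see whether placement follows sampling. Then try another plausible tree or model, which could also change the answer.

If asparagine stays on the branch with one origin, write "likely historical cause." If it moves later, write "sufficient," re-estimate both ancestors and test the branch's revised substitutions. If its placement is unstable, write "sufficient" and report the timing as unresolved.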